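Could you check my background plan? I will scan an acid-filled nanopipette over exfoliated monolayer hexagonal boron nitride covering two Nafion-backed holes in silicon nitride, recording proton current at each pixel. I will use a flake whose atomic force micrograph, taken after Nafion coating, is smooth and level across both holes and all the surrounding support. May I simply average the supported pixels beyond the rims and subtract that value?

Supported pixels make a valid blank wherever the crystal lies flat on intact nitride. Pooling them goes wrong when wrinkles carry proton current out from a hole, including a neighbouring one, and raise the average. Your flake will be flat around both holes in an image taken after coating, so there are no wrinkles to exclude. Go ahead as you propose. Take the settled current at each supported pixel beyond the rims, average those values, and subtract the result from the readings over the holes.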